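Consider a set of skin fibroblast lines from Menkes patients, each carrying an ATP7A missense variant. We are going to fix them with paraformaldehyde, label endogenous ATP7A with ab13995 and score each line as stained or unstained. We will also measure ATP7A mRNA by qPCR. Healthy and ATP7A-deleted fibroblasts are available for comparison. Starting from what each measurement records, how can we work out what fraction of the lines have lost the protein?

A hasty estimate, unstained lines divided by all lines, would overstate protein loss. The right count follows from tracing the route from gene to image.

1. **The gene gives a transcript.** A qPCR assay counts molecules containing its target region. A transcript that has skipped an exon elsewhere still counts, so a normal reading can accompany either normal protein or none that is detectable.

2. **The protein gives an image.** We score a cell as stained when its signal stands out from background. That takes more than having protein: even wild-type ATP7A turns very faint when copper spreads it out from the trans-Golgi network.

3. **Different states therefore share one score.** Unstained missense lines include those with no detectable protein, those with reduced protein and those with normal amounts. The last group makes up roughly a third. Why they fail to stain remains open, and the argument needs only the fact that they do.

4. **Separating these states requires a measurement of amount.** A Western blot extracts the protein and gathers it into a band. Run 25 µg of each unstained line beside healthy and deleted cells, and probe overnight at 4 °C with ab13995 at 1:1,000 and anti-GAPDH at 1:5,000. The deleted cells establish the band's identity, and the healthy cells set its scale.

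5. **Correct for loading.** With background-subtracted, unsaturated bands:

   Relative amount = (ATP7A/GAPDH in the patient line) ÷ (ATP7A/GAPDH in healthy cells).

6. **Sort the lines.** A normal amount means "protein present, location unresolved". A weak or absent band calls for reading the mRNA amount together with sequenced RT-PCR products spanning the mutated exon, compared with those from healthy cells.

Once every unstained line has been blotted, divide the number with no detectable band by the total number of lines. Report that fraction, and list the lines with reduced protein separately.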